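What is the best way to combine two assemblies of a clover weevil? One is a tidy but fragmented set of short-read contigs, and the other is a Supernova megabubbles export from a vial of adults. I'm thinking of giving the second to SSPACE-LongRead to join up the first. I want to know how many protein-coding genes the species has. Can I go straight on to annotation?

A megabubbles file contains alternative haplotypes, so the same locus can be present more than once. In the weevil species where the effect is established, using a pooled one to guide SSPACE-LongRead falsely duplicates most BUSCO genes and inflates the gene total. Tidy starting contigs won't protect your count.

I would get linked reads from one adult, export with `--style=pseudohap2`, and make just one output file your assembly. For a single animal, that cuts duplication sharply compared with megabubbles, and completeness holds up.

That file can still carry spare allelic copies, called haplotigs. Look at its duplicated BUSCO fraction, search for stretches at half the normal coverage, and see whether it is longer than a k-mer estimate from the same adult. If the evidence points to haplotigs, run Purge Haplotigs and look again.

Should you scaffold later, even with a pseudo-haplotype guide, compare duplication and length before and after, ignoring anything shorter than 250 bp. Send it for annotation only when duplication remains low and the size matches your estimate.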